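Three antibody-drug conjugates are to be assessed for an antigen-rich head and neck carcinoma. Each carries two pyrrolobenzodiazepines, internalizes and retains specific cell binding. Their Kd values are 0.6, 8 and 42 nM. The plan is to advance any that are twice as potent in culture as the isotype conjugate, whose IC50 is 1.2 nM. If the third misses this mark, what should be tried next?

The criterion measures success against a control that itself produces the desired outcome. The more such a control accomplishes, the less credit the treatment receives. In water disinfection, for example, uncoated plastic can pull bacteria out of suspension, probably because they stick to it. Using that loss as the baseline undervalues a light-activated coating.

Here the isotype removes cells from the count, probably by nonspecific uptake or free payload. To see what opportunity remains for targeting, calculate occupancy as C/(C + Kd) at its IC50. Ignoring avidity, the candidates reach 67%, 13% and 3%. The third has barely begun to bind when half the cells are lost anyway, so its failure would say little about its worth.

The next experiment is a xenograft comparison of all three, which qualify through binding and internalization. A moderate binder with no margin over isotype in culture can control tumors best, so even a twofold gate may remove the winner. Include the isotype and give equimolar doses, for instance about 5, 1.5 and 0.5 mg/kg. Measure antibody in blood for at least three weeks and tumors for six to seven. Select the tolerated conjugate that holds off regrowth at the lowest dose.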